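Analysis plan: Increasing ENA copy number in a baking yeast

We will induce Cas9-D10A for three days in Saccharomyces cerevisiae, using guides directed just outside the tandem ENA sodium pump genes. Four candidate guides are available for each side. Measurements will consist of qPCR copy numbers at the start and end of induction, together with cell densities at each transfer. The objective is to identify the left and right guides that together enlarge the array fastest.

We will first rank guides by solo expansion at this locus, because strength depends on position. The strongest will then receive moderate and weak partners on the opposite flank. Nearly inactive guides will remain eligible, since they can multiply a strong guide's effect, whereas two strong nicks can be less than additive or fail. Pairs, single guides and no-guide controls will run in triplicate. We will report synergy as pair rate / summed solo rates, but select by absolute copies gained per generation. Because supporting evidence is sparse, we will assume no optimal strength ratio.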